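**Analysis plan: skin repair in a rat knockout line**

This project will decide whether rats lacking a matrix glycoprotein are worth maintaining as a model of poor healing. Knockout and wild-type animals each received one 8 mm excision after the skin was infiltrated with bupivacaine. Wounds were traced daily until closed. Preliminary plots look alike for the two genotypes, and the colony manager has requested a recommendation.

The recommendation will await a repeat without bupivacaine. Even when shared by all animals, this drug can delay early healing for days and erase a genotype effect while leaving closure day intact. Evidence is mixed and may not transfer from mice, so we will check directly.

Each genotype will be randomised concurrently to drug or saline, with common analgesia agreed with our veterinarian. For each rat, we will integrate fractional wound area across days 0–5. We will estimate (knockout − wild type) under saline minus (knockout − wild type) under drug, with its confidence interval. A shrinking gap alongside slower wild types will indicate masking.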